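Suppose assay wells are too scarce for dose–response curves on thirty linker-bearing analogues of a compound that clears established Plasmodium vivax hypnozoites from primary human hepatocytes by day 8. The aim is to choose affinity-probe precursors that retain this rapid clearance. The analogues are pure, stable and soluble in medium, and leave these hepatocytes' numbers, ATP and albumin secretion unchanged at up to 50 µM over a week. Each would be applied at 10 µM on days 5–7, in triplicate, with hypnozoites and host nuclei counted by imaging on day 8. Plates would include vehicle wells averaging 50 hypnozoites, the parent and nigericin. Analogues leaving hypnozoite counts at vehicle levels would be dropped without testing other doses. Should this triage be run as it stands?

The main cost of a single-dose screen is discarding a useful analogue, so the question is how one could leave counts at vehicle levels. Counting noise is an unlikely route. Three wells averaging 50 hypnozoites give about 150 per condition, with a sampling error near 8%, or about 12% on a comparison with three vehicle wells. Even if well-to-well variation doubled that, substantial clearance would remain distinct from no effect.

Timing could matter, because a compound might kill hypnozoites yet leave countable remnants on day 8. However, the parent clears them by then, and that speed is the property being selected. A slow killer would be rightly dropped, while the parent and nigericin will show whether clearance was detectable on each plate.

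The dose is the next concern. An analogue inactive at 10 µM might work at 30 or 50 µM, but it would be an unattractive precursor, since such concentrations favour nonspecific capture. Conversely, activity confined to lower doses would need some explanation, and the obvious ones, precipitation and host injury, are answered by the solubility and hepatocyte data. Purity and stability in medium also argue against underdosing. Poor entry or rapid hepatocyte metabolism could still inactivate an analogue that binds the target, but it would then fail the stated requirement of retaining clearance in these cells.

False positives from host damage are also unlikely. Cell numbers, ATP and albumin secretion are unchanged at five times the dose over a longer exposure, and nuclear counts will reveal cell loss in the infected wells themselves.

The screen will not rank fully active analogues by potency, but that is unnecessary for choosing which to take forward, and extra doses would spend scarce wells with little prospect of changing the choice. The triage should be run as it stands.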